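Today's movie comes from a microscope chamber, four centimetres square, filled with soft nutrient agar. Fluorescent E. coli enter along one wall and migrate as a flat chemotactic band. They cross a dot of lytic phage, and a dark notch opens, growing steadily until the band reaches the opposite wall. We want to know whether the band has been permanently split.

This chamber ends too soon to tell us. Dead cells leave attractant uneaten, which draws both halves inward. They can reunite, carrying a narrow infection onward, but that may take over ten centimetres. So repeat this in a 24-cm chamber, protected from evaporation, for about 48 hours. Measure the notch at the front, and call it steady only when its width plateaus and the infection keeps pace. If you simulate it, use sequential infection stages and separate nutrient from attractant, or your model can miss the reunion too.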